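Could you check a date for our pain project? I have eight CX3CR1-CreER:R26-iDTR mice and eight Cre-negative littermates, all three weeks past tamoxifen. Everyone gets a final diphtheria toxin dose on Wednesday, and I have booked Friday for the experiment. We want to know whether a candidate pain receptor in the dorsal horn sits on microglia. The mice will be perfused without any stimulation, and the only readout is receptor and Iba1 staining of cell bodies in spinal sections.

Keep Friday, when spinal microglia should be largely gone. Waiting until day 3 matters when pain behaviour is being attributed to microglia, because the toxin also kills dorsal root ganglion macrophages, which can promote pain and need that long to repopulate. You are identifying cell bodies inside the cord, and ganglion macrophages contribute none of those. Perfuse both groups together, stain them in one batch and confirm depletion with Iba1. Then check whether the receptor labels Iba1-positive cells in the littermates and disappears with those cells after ablation.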